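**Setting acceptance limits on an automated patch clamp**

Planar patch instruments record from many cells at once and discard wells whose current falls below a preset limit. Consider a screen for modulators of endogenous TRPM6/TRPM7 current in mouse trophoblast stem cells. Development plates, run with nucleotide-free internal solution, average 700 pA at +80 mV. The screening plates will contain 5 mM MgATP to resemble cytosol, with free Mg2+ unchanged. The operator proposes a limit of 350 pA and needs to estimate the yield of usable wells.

That limit would probably reject most healthy wells. Although overexpressed heteromers are reported to resist MgATP, native TRPM6 only raises the IC50 from about 1.5 to 3.2 mM. Predict the plateau as I = I0 / (1 + ([MgATP]/3.2)^1.8), where I0 is the nucleotide-free amplitude and MgATP is in mM. At 5 mM, expect about 30%, or 220 pA, even with free Mg2+ matched. Either accept this or use 1–2 mM to retain roughly 90–70%. These estimates come from one cell type, so compare both solutions on one plate, then set limits and well numbers from the final solution.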